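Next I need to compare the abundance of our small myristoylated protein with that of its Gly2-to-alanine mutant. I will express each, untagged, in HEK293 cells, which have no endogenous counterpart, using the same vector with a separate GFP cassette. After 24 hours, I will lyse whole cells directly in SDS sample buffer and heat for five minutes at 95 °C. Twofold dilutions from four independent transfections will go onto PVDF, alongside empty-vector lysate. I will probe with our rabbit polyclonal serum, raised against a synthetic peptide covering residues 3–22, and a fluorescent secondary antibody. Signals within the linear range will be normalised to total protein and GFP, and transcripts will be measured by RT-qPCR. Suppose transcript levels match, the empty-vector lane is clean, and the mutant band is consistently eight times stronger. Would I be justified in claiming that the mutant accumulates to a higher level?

An eightfold difference across four transfections is too large and consistent to be loading noise. GFP and matched transcripts account for delivery and transcription, the dilutions guard against saturation, and the clean empty-vector lane identifies the band. Losing myristate could move the protein from membranes to cytosol, but I am lysing whole cells in hot SDS, so I am not discarding a membrane fraction rich in wild type.

To turn signal into abundance, though, I need the serum to recognise both forms equally. Residue 2 lies outside the immunising peptide, so both proteins contain the entire sequence from 3 to 22. Yet the rabbit saw that sequence without a neighbouring lipid. My wild type carries a fourteen-carbon chain on the residue immediately before it, while the mutant more closely resembles the immunogen. The amide bond holding that chain survives heating in sample buffer. Once SDS is removed during transfer and washing, the myristate could hold the adjacent residues against the hydrophobic PVDF, or pack against them, and obstruct antibody binding. A polyclonal serum offers limited protection when all its epitopes fall within those twenty residues.

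If the wild type bound antibody one eighth as well, equal amounts of protein would give exactly my result. Both dilution series would still be linear, every replicate would agree, and neither GFP nor RNA would reveal the bias. A real difference is also plausible, since myristoylation and the identity of the terminal residue can affect turnover. I cannot tell how much of the eightfold comes from each cause.

For now, I can claim only stronger reactivity with this serum. I will measure the same untagged proteins in whole lysates by targeted mass spectrometry, using shared peptides well away from the amino terminus and labelled peptide standards. That avoids both the antibody and any unequal retention on the membrane. A ratio near one would point to a detection artefact, while a persisting excess would justify saying that the mutant accumulates, by the amount that this measurement shows.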